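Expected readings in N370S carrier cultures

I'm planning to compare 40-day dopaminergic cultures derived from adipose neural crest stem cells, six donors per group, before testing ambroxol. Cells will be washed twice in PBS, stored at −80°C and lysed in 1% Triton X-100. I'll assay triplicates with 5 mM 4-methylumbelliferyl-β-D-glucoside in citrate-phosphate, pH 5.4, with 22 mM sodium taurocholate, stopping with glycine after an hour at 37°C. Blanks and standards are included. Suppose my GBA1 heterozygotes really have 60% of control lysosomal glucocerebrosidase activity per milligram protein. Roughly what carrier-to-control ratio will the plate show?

Let's follow what can cleave our substrate. Non-lysosomal GBA2 accepts it too, and equal background in both groups would pull the ratio towards one. To turn 0.60 into 0.70, it would have to supply a quarter of the control signal. But Triton and taurocholate do more than solubilise membranes: they strongly suppress GBA2, while taurocholate activates the lysosomal enzyme. At 22 mM taurocholate and pH 5.4, we should have only a few percent of such background, as a rough estimate. Even 5% gives just 0.62.

Could taurocholate also flatter the mutant? N370S does respond to anionic activators, but it remains catalytically impaired, and most carrier activity comes from the normal allele. We might gain a few points, well short of closing the gap.

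The remaining steps treat both groups alike. PBS removes medium, the enzyme tolerates storage at −80°C, and alkaline glycine stops the reaction while brightening the product in samples and standards equally.

We should therefore see a carrier-to-control ratio of about 0.6 per milligram of protein, perhaps slightly higher. The assay is suitable as planned.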